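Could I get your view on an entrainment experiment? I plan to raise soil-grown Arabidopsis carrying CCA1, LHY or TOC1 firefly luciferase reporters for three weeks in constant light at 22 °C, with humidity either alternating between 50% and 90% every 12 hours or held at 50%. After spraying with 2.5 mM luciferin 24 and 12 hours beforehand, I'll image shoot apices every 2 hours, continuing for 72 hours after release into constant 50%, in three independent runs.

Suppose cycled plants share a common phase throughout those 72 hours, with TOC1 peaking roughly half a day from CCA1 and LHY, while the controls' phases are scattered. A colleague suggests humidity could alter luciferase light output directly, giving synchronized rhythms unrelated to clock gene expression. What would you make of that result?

If I imagine concluding that humidity entrains the clock and being wrong, my first suspect is the reporter. Humidity could change stomatal opening, luciferin delivery or apex position, and the constant-humidity controls wouldn't reveal that. But such an effect should follow the humidity, and fade once it is held at 50%. To explain this result, it would have to keep oscillating for three days and drive the same enzyme in opposite phases depending on its promoter. A shared change in substrate or optics would move all three reporters together, so I think this explanation is very unlikely.

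Could a single event have synchronized the plants? The controls receive the same sprays and imaging yet remain scattered, so those steps aren't sufficient. The last humidity drop is unique to the cycled plants, but if it set a lasting phase, that would still be humidity resetting the clock.

The step my controls really can't see is tissue temperature. Plants transpire more at 50% than at 90%, so leaves could cycle in temperature while the air stays at 22 °C. My rough estimate is a degree or so, probably less at the sheltered apex. Temperature cycles of about 4 °C entrain Arabidopsis well, and smaller ones might contribute over three weeks, so I wouldn't exclude this entirely. However, it concerns how the humidity cycle is sensed, and the clock would be entrained either way. A fine thermocouple on the plants would size it, and would also reveal any heating from the humidifier.

I would read the result as entrainment of the circadian clock by your humidity cycles. A common phase persisting after release, with TOC1 opposite CCA1 and LHY, is what an entrained oscillator should produce, and a direct effect on light output doesn't account for it. I'd need the temperature measurement only before claiming that plants sense humidity independently of temperature.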